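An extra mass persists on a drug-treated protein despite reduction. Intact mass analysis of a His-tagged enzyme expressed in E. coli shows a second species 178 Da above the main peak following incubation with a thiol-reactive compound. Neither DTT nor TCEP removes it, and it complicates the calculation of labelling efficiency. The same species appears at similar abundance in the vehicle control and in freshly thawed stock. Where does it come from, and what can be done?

This is almost certainly N-terminal gluconoylation, which adds 178 Da and is common on His-tagged proteins made in E. coli. Its presence in untreated stock rules out your compound. BL21 strains lack 6-phosphogluconolactonase, so the lactone accumulates and acylates the N-terminal amine, giving an amide that reductants cannot remove. You may also see the phosphorylated form at 258 Da above the main peak.

The existing batch is usually fine to use. Treat both species as the same protein, and calculate labelling efficiency as the summed intensity of their labelled forms divided by that of all labelled and unlabelled forms. Check that both shift to a similar extent. If your compound's adduct is itself near 178 Da, use the proportion in the vehicle control to correct for the overlap.

For a clean spectrum, cleave off the N-terminal tag if there is a protease site. Loss of the extra peak also confirms its location. Otherwise, peptide mapping will locate it.

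For future preparations, use a cleavable or C-terminal tag, or express in a K-12 strain such as HMS174(DE3), which has the missing enzyme.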